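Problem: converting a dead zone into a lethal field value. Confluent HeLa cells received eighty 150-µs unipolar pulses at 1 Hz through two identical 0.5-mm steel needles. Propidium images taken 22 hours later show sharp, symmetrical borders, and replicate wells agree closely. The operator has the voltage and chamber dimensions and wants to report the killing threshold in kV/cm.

The combination of 150-µs pulses, a thin cathode, and next-day staining calls for a repeat experiment, however tidy the borders look.

Long lethal trains can cover a narrow cathode with insulating gas. Current then redistributes, so a simulation assuming uniform medium may be wrong at both needles. The error has no known size or certain direction, so you cannot correct it afterward.

By 22 hours, dead cells may also have detached and survivors moved inward, preserving symmetry. Since the field falls roughly as 1/r, losing a fifth of the radius raises the apparent threshold by about a quarter.

1. Fit a 1.2-mm cathode and a 0.5-mm anode with their centers 2.2 mm apart. Confirm that your strongest train produces no visible gas.
2. Model those electrodes, the well, and the liquid depth at 1 V. Read the field about 5 µm above the floor.
3. Pulse in well-buffered medium, such as one with 25 mM HEPES, at a voltage that places the border 0.3–1 mm from the electrode.
4. Add propidium after 2–4 hours. Staining within minutes can count cells that would reseal.
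5. Measure r from the anode center to the border, at right angles to the line joining the needles. Avoid the cathode, where cells can peel away.
6. Calculate the threshold as V × e(r), the applied voltage times the simulated field per volt at that border.
7. Repeat at another voltage. The border should move while the threshold holds steady. Check heating with a thermochromic sheet beneath the tips.

Findings differ among labs, and the electrode dimensions have only qualitative support, so verify both remedies locally. For timing, stain separate wells at intervals through 24 hours and adopt the time giving the largest lesion after resealing. Slowly dying cells may need longer than four hours. Report pulse duration, number, and rate with the value, and validate it separately before applying it to tissue.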